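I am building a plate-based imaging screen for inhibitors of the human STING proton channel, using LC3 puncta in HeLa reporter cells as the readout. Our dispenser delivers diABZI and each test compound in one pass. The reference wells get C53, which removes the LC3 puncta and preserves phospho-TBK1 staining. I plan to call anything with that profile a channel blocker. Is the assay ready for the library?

Split the dispensing into two passes first. C53 delivered with agonist can strand STING before the Golgi with TBK1 still active, so your hit profile also fits transport inhibitors. This effect is not reported consistently, so examine your reference wells for it.

Run a diABZI-only time course, and find when the fraction of STING overlapping Golgin97 peaks, before LC3 puncta emerge. Dispense C53 and library compounds then, and read the plates two hours after stimulation. Advance hits only when confocal images show that STING has passed through the Golgi.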